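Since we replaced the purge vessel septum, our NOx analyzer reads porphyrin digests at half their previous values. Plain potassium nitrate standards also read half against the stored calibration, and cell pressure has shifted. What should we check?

Check first for an air leak at the new septum or a fitting disturbed while you changed it. Plain nitrate has dropped by the same factor as the digests, so the fault is in the measurement, and the pressure shift points to gas flow. A leak can lose or dilute NO, and higher cell pressure quenches the chemiluminescence.

Let the vessel cool, isolate it from the analyzer, and bring it to atmospheric pressure. Confirm that the septum matches the old one in size and material, lies flat, and has any PTFE face toward the reagent. Look for a chipped rim, cracked cap or pinched O-ring, and tighten only until snug. The quickest test is to bypass the vessel, sending carrier to the analyzer at the usual flow. If pressure returns to its logged value, the fault is in the section you bypassed.

The direction of the shift helps too. Higher pressure suggests air getting in or too much carrier. Lower pressure suggests a restriction, so look for a kinked line, wet filter, partly closed valve or septum fragment. If pressure stays wrong with the vessel bypassed, check the inlet restrictor and vacuum pump.

Once pressure is normal, inject a midrange nitrate standard three times. If it is still low, compare equal amounts of nitrite and nitrate. Assuming you use vanadium(III), normal nitrite with low nitrate means poor reduction, so replace the reagent, which air degrades, and confirm it reaches 90 to 95°C. If both are low, check whether the new septum has partly plugged the syringe needle, then check the ozone supply.

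Run a fresh calibration before returning to samples, and repeat a standard every ten injections or so. Rerun the affected digests if you can. Otherwise, calculate them against standards from the same session, provided those were steady. Avoid simply doubling the values, since leaks can change with each puncture.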